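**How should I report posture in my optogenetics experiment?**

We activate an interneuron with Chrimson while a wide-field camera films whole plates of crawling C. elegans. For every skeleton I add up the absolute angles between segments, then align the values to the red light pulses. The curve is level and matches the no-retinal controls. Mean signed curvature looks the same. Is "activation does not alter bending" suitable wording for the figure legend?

Not yet. Stronger undulation usually comes with weaker turning, and vice versa, so your sum could conceal a response. Signed curvature also averages away bends that favor neither side.

Run PCA on wild-type angle vectors covering runs and turns. Reconstruct every skeleton from the top two components, or eigenworms, and subtract that from the original. The reconstruction is undulation and the difference is turning. Add up absolute angles for each, keep forward crawling only, and align both amplitudes to your pulses in both groups. If neither differs from controls, report that.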